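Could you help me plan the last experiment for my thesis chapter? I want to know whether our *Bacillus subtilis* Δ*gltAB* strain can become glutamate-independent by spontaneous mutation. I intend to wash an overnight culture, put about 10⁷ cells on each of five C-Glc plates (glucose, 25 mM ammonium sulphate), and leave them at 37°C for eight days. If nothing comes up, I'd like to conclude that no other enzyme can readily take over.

Change the agar before you start. Expect those plates to stay empty even though another enzyme can take over: aspartase assimilates ammonium once it is derepressed. You will recover those mutants with roughly five times the ammonium, and you'll get the most by including urea.

Bring your C-Glc to 134 mM ammonium sulphate and 74 mM urea. Per litre of finished medium, that means another 14.4 g of ammonium sulphate and 4.44 g of urea. Add the urea from a filter-sterilised stock once the agar has cooled a little. CGXII will also do, if your lab keeps it.

Keep your washing step, inoculum and temperature. Pick the first colonies around day three, when most will have lost the function of the repressor AnsR, and continue picking through day eight. Restreak them all on the selection medium. If you sequence them, look at coverage too, because latecomers can have extra copies of the aspartase gene, *ansB*.

Pour all five plates with the added ammonium and urea, and base the chapter's conclusion on those.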